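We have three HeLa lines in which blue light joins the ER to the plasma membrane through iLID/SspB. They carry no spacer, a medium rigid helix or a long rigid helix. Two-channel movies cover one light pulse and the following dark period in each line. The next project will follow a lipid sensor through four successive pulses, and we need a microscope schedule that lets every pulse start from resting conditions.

Set the dark interval separately for each line, and budget the most time for the long helix. Lengthening a rigid spacer makes contacts form faster, grow larger, dissolve more slowly and level off further above baseline. A shared photoswitch does not ensure shared timing, and arguing that short tethers hold longer by concentrating their partners gives the wrong order.

1. Estimate each gap. Add the dimerizer to the spacers on both membranes, at about 0.15 nm per helical residue. This guidance covers estimated gaps of roughly 9 to 23 nm.
2. Compare cells with matched expression and illumination. High expression enlarges contacts as a long spacer does, while brighter light speeds both formation and recovery.
3. Segment the plasma membrane partner's channel by top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta. Record area fraction A, mean size and density. ER structures can pass for contacts, and TIRF brightness also depends on the gap.
4. Fit formation to A(t) = A₀ + ΔA(1 − exp(−k_on·t)). Use the half-time, ln2/k_on, to choose a pulse length.
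5. Fit recovery to A(t) = P + (A_peak − P)exp(−k_off·t), leaving P free. Report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀). Forcing a return to baseline would hide the contacts that carry into the next pulse.
6. Try five recovery half-times as the interval, which can mean half an hour even without a spacer. This clears about 97% of the decaying component but does not remove the plateau.
7. Record beyond that interval with non-activating wavelengths, and confirm baseline before pulsing again. If contacts remain, use fresh cells for each pulse or a shorter tether. Describe them as persisting through the recording, since they may clear later.

The spacer-free line is the best candidate for four independent pulses. Check that the proteins you need can enter its contacts, because narrow gaps largely exclude STIM1 and Kv2.1.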